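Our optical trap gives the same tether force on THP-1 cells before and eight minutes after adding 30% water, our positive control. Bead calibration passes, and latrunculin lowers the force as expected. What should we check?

Check the strength of the shock first, along with its timing. Adding 30% water only takes you to roughly 210 to 230 mOsm, and THP-1 cells can compensate by unfolding surface ruffles and regulating their volume. Tension may barely move until that buffering is exceeded, and eight minutes is long enough for a small rise to have come and gone. Your calibration and latrunculin result suggest the trap is fine.

The quickest test is to hold one tether through the solution change. Record a 30 second plateau, exchange gently, and follow force and cell diameter for five minutes. Flow drags on the bead, so read the force with flow stopped and run an isotonic exchange as a control. If you keep losing tethers, pull fresh ones within the first one to three minutes. A rise that decays means you only need to measure earlier.

If the cells swell but the force stays flat, the shock is probably too mild. Even halving the osmolarity may not be enough in stimulated neutrophil-like cells, though this doesn't hold everywhere, so check your THP-1 cells with a titration. Try one, two and three volumes of water per volume of medium (about 150, 100 and 75 mOsm), and keep the mildest that reproducibly raises force. Force scales with the square root of apparent tension, so a 20% tension increase gives only about 10% more force, which is easily lost in variation between cells. Aim for paired measurements on 10 to 15 cells, with a fresh dish for each shock.

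If they don't swell, suspect mixing, since water added to a narrow chamber may barely reach the cells. Perfuse at least three chamber volumes of premixed, temperature-matched solution. A 10% diameter increase is about a third more volume, so measure it rather than judging by eye.

Watch for blebs too, especially with stronger shocks. Membrane detached from the cortex gives a lower tether force and can mask the rise, so analyse those cells separately and reduce the dilution if they're common.

Should swelling remain unreliable, aspirating the cell with a micropipette gives a controlled, sustained load. If you only need to show that the trap detects changes in force, latrunculin has already done that.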